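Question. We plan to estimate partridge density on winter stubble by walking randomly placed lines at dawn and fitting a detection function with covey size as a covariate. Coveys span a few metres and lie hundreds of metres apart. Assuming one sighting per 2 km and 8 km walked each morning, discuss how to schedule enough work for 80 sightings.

Model answer. Bias from following field margins is the familiar worry, but these lines are random. The schedule also relies on counting groups, and groups that merge yield fewer, larger records, much as yeast cells that stay attached grow into one colony. Where observers may split loose patches nearby and lump them far away, a fitted curve can inflate abundance, and flat totals per distance band would favour a strip transect.

Such regrouping needs doubtful boundaries. Coveys a few metres wide and hundreds of metres apart are the same units at any range, so ordinary distance sampling applies. Eighty sightings require about 160 km, or 20 mornings. Schedule those, record each covey's size and perpendicular distance, and fit the detection function as planned.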